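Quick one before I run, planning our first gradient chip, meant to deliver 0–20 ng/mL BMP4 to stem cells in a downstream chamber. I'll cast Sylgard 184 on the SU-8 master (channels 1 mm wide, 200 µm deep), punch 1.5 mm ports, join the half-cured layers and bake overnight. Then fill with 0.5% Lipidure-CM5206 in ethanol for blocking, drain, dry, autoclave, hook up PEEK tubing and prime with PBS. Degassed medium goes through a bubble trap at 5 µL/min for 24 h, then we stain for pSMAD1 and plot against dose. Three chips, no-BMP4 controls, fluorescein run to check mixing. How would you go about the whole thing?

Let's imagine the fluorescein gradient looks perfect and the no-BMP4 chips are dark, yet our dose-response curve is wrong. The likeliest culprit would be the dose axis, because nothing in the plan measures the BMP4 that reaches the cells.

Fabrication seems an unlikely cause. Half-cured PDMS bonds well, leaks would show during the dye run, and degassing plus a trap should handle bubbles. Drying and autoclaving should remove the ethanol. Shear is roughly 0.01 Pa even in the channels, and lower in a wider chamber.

The dye would catch gross mixing faults too, but not protein sticking to walls. With at most 144 ng of BMP4 in the whole run, we depend heavily on the Lipidure. Do we know that it works as applied here?

General principles cannot settle that. Experimental testing of this coating suggests that, applied from pure ethanol, it can leave native PDMS adsorbing protein almost as if uncoated. Our cells could then be underdosed and appear insensitive. Chloroform-rich solvent gives protection that survives heat sterilisation, probably because the polymer becomes anchored in swollen PDMS.

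Let's coat the channels, leaving the cell surface free, with 0.5 wt% Lipidure in 1:9 (v/v) ethanol/chloroform in a fume hood, and dry to constant mass before autoclaving. Because the evidence is limited and comes from albumin, we should also confirm outlet recovery at 20 ng/mL BMP4 before adding cells.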